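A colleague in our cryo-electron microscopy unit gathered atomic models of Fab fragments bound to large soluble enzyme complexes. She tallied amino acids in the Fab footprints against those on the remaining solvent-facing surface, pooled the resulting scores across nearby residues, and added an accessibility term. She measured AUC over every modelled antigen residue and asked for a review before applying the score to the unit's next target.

Most people would also start by comparing footprints with other surface. Yet whether coordinates come from microscopy or crystals, an all-residue AUC rewards telling surface from core. Her tally removes that compositional signal, and accessibility cannot be relied on to restore it fully. She should recompute log(footprint frequency/background frequency) for each amino acid with every non-footprint residue in the background, including the enzyme interiors. She should then repeat the distance-weighted spatial sum and refit the accessibility weight, keeping her original version only if it wins on identical homology-separated folds.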